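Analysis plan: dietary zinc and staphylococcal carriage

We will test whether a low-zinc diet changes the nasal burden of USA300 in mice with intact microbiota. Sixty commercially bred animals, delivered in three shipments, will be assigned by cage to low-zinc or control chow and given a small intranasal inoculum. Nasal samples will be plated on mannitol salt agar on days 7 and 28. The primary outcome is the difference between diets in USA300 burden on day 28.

Most analysts would begin by comparing total Staphylococcus aureus counts after checking that a few isolates are ST8. However, commercial mice can harbor resident ST8 strains, and carriers may yield only their resident after inoculation. We could then report a dietary effect on USA300 in animals that have none. The outcome will therefore rest on typing finer than MLST.

1. We will take nonlethal nasal and fecal cultures from each of the three shipments before inoculation and store all S. aureus isolates.
2. Cages containing a carrier will be excluded before diets are assigned. Each shipment will supply sham-inoculated controls in their own cages, because screening can miss carriers.
3. We will sequence the spa repeat region of the stock and all baseline isolates to establish whether it separates them.
4. We will type 14 randomly chosen colonies from each positive sample. The probability of missing a strain at frequency f is (1 − f)^14, or a little under 5% when f is 0.2. Rarer populations may go undetected.
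5. Colonies with a different spa type will be classed as another strain. Matches will require whole-genome comparison wherever a resident shares the type or a baseline result is missing.
6. USA300 burden will equal total CFU multiplied by the fraction of typed colonies that match. Samples without matches will be recorded as inoculum not detected.
7. We will compare this burden and the proportion of mice with confirmed USA300 between diets, accounting for cage and shipment.
8. We will check that shams remain negative and tabulate mismatches by cage and shipment. Clusters will suggest prior carriage, and affected cages will also be reported separately.

Evidence for residents sharing an inoculum's sequence type is incidental and does not establish their frequency. Our baseline cultures and shams will indicate whether these shipments are affected. If typing cannot be completed, conclusions will refer only to S. aureus carriage of unconfirmed origin.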